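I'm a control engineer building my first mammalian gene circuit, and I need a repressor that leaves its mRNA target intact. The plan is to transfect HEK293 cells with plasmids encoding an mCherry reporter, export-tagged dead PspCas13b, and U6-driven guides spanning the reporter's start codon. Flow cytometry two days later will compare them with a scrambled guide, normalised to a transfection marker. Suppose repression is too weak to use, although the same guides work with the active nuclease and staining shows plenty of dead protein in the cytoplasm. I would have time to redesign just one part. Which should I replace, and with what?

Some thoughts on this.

What does success with the active nuclease prove? It shows that the guides are made and can recognise the target. But is it a fair test of blocking? Not quite. A nuclease needs only one encounter to destroy a transcript, and a little activity in the nucleus could suffice. A dead protein must stay on most reporter transcripts in the cytoplasm while ribosomes keep arriving. That takes far more loaded complex in that compartment.

Is protein scarce there? The staining says no, so I would gain little from a stronger protein promoter or another export tag. But does staining show that the protein carries a guide? It does not. Empty protein looks the same.

So where are the guides? U6 is a polymerase III promoter, and its short guide transcripts have no dedicated export signal. They tend to stay in the nucleus. The export tag keeps the protein mostly on the other side of the envelope. Some shuttling could load enough for cleavage while leaving too little for sustained blocking.

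Should I change the spacers instead? They already reach the target, and the start codon is a sensible place to obstruct initiation. What about fusing on a repressor domain? That could help if ribosomes simply dislodge the complex. But the fusion would still need a guide, and some such domains trigger the mRNA decay you want to avoid.

I would replace the U6 guide expression cassette with a polymerase II U1 snRNA cassette, using the U1 promoter and its matching 3' box. Its capped transcripts should enter the snRNA export pathway and meet the protein in the cytoplasm. Keep the spacers and direct repeat, and put the scrambled guide in the same cassette. I am moderately confident that cytoplasmic guide supply is the bottleneck, though less sure how much repression you will gain.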